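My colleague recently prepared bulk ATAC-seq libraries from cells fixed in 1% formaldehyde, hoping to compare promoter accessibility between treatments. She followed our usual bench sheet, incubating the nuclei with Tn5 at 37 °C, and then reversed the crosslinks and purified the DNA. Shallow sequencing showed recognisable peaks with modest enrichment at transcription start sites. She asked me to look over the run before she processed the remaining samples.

I would revisit the temperature. Although 37 °C suits native nuclei, fixation flips the preference, and tagmenting at 55 °C can lift start-site enrichment roughly 1.5-fold. She would pay with more mitochondrial reads and a little enhancer coverage, which is reasonable for a promoter question. Since this is not established across cell types, she should tagment spare nuclei for 30 minutes at each temperature. She should compare peak aggregate start-site coverage divided by coverage 2 kb away, alongside mitochondrial share and nuclear reads in pooled peaks. If the gain holds, all samples, including the first batch, should be prepared at 55 °C.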